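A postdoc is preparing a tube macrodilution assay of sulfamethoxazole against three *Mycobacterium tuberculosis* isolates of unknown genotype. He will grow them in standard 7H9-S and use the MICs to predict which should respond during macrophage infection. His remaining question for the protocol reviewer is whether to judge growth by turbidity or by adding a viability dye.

Either readout can serve if it clearly separates growth from inhibition. The larger issue is that the broth contains no vitamin B12. Tubercle bacilli with a defect in MetH, their B12-dependent methionine synthase, become markedly more susceptible to sulfamethoxazole when given the vitamin. Both readouts could agree on a high MIC for an isolate that would respond in macrophages.

He should prepare three racks once: one unsupplemented, one with 0.3 mM B12, and one with B12 and 1 mM methionine to show how far methionine undoes any change. Every rack needs a MetH-intact reference strain, since results from defective isolates alone can make the species look too susceptible. Each strain also needs a drug-free tube in each rack. B12 alone may inhibit growth, and a condition whose control fails cannot be read.

If an MIC falls to a quarter or less with B12, he should record both values, sequence metH, and confirm in macrophages beside the reference. He should keep whichever readout the laboratory has validated and put his effort into the extra racks.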